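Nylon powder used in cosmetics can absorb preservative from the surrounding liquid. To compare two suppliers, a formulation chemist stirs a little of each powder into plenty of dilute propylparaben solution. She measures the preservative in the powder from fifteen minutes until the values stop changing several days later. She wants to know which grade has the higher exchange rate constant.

Leave out the time-zero point and fit each powder to q = qe − (qe − q0)exp(−kt), letting q0 vary along with the final load qe and rate constant k.

To see why, divide the absorbed preservative into two portions. One, q0, enters quickly while diffusion layers are forming in the nylon. The other, qe − q0, fills at the slower, settled rate. After the quick phase, their sum is q0 + (qe − q0)[1 − exp(−kt)], which rearranges to the equation above.

Now require a curve through zero, qe[1 − exp(−k′t)], to match that sum at time t. Solving gives

k′ = k − ln(1 − q0/qe)/t.

Any positive q0 therefore makes k′ too large. If half the load enters quickly, matching at t = 0.2/k gives more than four times the true constant. A slower grade with a larger quick portion can thus appear faster, even when both curves look acceptable. Keeping (0,0) drags q0 down and revives the error.

The two-portion picture is approximate, so treat differences under about twofold cautiously, and inspect the earliest residuals for signs of an unfinished quick phase.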